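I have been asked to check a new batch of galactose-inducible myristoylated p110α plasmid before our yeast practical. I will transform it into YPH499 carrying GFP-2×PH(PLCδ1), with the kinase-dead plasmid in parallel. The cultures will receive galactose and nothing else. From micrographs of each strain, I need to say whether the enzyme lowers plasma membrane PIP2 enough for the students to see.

Is there any reason to distrust a straightforward count? The case I know of involves neomycin. Normal budding yeast keep this probe at the membrane during treatment, although cells with partly lowered PIP2 lose labeling. If I were about to reject a compound over unchanged images, I would first retest it in depleted cells.

But these cultures get only the inducer. What I am testing is the enzyme itself, which consumes PIP2 by making PIP3. Ordinary imaging detects substantial enzymatic depletion, and myristoylated p110α alone is known to reduce labeling. A neomycin arm or a further means of lowering PIP2 would add nothing to a plasmid check.

I will grow both transformants in raffinose, add galactose to 2%, and photograph them five hours later with identical settings. After coding the filenames, I will score the percentage of cells with membrane fluorescence. The kinase-dead strain supplies the baseline for expression without catalysis.

If the active construct gives clearly fewer labeled cells across independent transformants, I will release the batch for the practical.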